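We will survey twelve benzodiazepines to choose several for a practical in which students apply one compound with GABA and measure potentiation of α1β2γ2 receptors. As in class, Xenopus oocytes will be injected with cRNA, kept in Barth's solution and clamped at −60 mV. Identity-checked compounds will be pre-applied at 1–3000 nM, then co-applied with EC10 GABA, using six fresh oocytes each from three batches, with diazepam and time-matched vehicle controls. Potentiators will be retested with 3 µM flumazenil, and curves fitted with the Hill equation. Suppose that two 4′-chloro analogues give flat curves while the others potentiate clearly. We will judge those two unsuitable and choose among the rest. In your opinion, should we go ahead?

Two flat curves among ten clear potentiators make me ask whether the assay could have missed something useful for the class. Poor γ2 incorporation is an obvious candidate, since receptors containing only α1 and β2 respond to GABA but lack the classical benzodiazepine site. However, the diazepam controls and the other compounds' responses across three batches argue strongly against that. They also show that EC10 GABA leaves room for potentiation. Time-matched vehicle controls cover drift, and fresh oocytes limit carryover of these lipophilic drugs.

The chemistry makes the result plausible. Substitution at the 4′ position of the pendant phenyl ring is poorly tolerated at the classical site, whereas a 2′ halogen often improves affinity. For example, 4′-chlorodiazepam is mainly a ligand of the translocator protein and can inhibit GABA-A receptors at higher concentrations. Two analogues with this substitution failing together looks like coherent pharmacology, and the identity checks make a mix-up unlikely.

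A flat curve does not establish that a compound fails to bind. Either analogue could occupy the site silently, act above 3 µM or work at another receptor subtype. Some compound might also be lost to tubing. Those possibilities would matter if you were making a claim about mechanism, but you are choosing compounds that visibly potentiate when students apply them singly with GABA. The survey uses the same receptor and conditions as the class, so a compound that fails here for any of those reasons would probably fail there too. Competition experiments or higher doses would be unlikely to alter the choice, especially with ten working alternatives whose site of action you are checking with flumazenil.

I would go ahead as planned, judging those two unsuitable for this practical and choosing among the rest. I am confident that the risk of discarding a useful teaching compound is small.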